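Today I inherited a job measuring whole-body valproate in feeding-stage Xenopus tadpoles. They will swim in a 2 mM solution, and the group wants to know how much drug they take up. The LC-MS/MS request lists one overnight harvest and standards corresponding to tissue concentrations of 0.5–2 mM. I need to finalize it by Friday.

The request assumes that tadpoles gradually fill until they match the water. I cannot count on that. Valproate is largely charged, which limits entry, and an animal with working excretory organs may change how quickly it absorbs or removes a drug overnight.

For week-old zebrafish I would budget for a few percent of the bath after an hour, followed by a loss of about two thirds by morning. Even there the evidence is thin and inconsistent, so for tadpoles this is only a reason to run a pilot.

My biggest change is to harvest at 5 and 30 minutes, then 1, 3, 8 and 18 hours. Next I will move the standards down to 2–200 µM in tadpole matrix, extending them if necessary. The final extract could be as weak as the first.

I want at least six animals per pool, three separate days, identical brief washes and a dip-and-wash control. Should levels sink, I will examine the water's drug content and pH, the animals' condition and any metabolites. I will fit a plateau only if I see one.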